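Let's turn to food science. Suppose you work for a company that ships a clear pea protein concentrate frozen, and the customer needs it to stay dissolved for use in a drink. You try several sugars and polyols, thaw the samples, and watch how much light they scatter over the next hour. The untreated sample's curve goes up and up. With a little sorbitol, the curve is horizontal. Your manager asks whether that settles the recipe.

Ask yourselves what could draw that horizontal line. Dissolved protein could. So could a suspension of clumps that formed in the freezer and are no longer getting bigger. The instrument mostly sees the biggest particles, and you switched it on after the damage. From flatness alone, you can't claim to have saved even some of the protein.

How do you find out? You spin it. Read the protein absorbance of the liquid above the pellet, divide by that of a never-frozen sample, and subtract from one. That's your precipitated fraction. Spin hard and consistently, because a gentle spin can leave aggregates floating.

Do this for each ingredient, starting well under one millimolar and continuing into the tens or hundreds, long after the curves have gone flat. Then take the dose where the loss disappears. Your winner may change.

Might that little bit of sorbitol be enough? It might. What we know here comes mostly from a few purified enzymes, so for peas you tell your manager that you'll know after the spin.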